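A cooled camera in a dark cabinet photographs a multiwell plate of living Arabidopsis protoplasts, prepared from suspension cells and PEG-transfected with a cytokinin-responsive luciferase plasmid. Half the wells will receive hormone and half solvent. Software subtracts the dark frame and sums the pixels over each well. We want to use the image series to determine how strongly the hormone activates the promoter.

With ample substrate, light reflects all the active luciferase present, whenever it was made. Let B be the hormone-independent light integrated after treatment, and S the extra light caused by hormone. Mock wells yield M = B and treated wells yield T = B + S. Hence T/M = 1 + S/B, and T − M = S.

Because the plasmid is expressed during recovery, B grows with the wait. Unless S keeps pace, the ratio tends toward one. This mechanism is inferred, but it explains why overnight recovery hides most reporter induction while native genes still respond.

Longer exposures multiply T and M equally, leaving their ratio unchanged. Dividing by matching baselines cancels in the same way. Subtraction isolates S but retains the noise of B. We must therefore limit B itself by treating early, once expression is measurable.

Add 200 µM D-luciferin about 6 hours after transfection, image every 5 minutes, and apply 1 µM trans-zeatin or solvent at 7 hours. Integrate the subsequent frames and report T/M and T − M. The algebra does not fix the optimum, so check 4, 6 and 8 hours against overnight for separation relative to replicate scatter.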